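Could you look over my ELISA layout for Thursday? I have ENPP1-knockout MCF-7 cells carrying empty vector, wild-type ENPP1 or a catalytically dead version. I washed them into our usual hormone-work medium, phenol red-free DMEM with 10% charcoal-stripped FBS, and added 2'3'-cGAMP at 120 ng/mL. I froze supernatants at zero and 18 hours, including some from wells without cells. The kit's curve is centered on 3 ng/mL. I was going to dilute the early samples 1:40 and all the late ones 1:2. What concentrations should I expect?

Your hormone-work medium changes the forecast, because charcoal-stripped FBS can be missing the activity that breaks down cGAMP in regular FBS. I would expect most of your 120 ng/mL to be there still in the vector, dead-mutant and cell-free wells. Only wild-type ENPP1 should cause a substantial drop. At 1:2, the stable samples would reach the plate near 60 ng/mL, twenty times your curve's center.

1. Use 1:40, which is 120 divided by 3, for both time points in every group.
2. Run the late wild-type samples at 1:10 and 1:2 as well, since their loss is hard to predict.
3. Correct for dilution and divide each late value by its early partner.
4. Look at the cell-free fraction first. It should be near one. The stability is only documented for one commercial product, so this is the test of your bottle.
5. Divide each culture's fraction by the cell-free fraction and subtract from one to get the loss due to cells.

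If the vector wells drop while the cell-free wells hold steady, check for leftover regular serum and see whether an ENPP1 inhibitor prevents the loss.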